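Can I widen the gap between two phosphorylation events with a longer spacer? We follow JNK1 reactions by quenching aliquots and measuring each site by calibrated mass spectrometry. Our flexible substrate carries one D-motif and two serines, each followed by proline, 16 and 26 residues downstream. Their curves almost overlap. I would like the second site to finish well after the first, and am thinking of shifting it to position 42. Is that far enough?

Both of your acceptors are serines, and position 42 is still inside the window, roughly 13 to 43 residues downstream, where distance barely affects JNK1. The spacer is unlikely to help, whichever instrument reads the reaction.

Change the intended late site to threonine and retain its proline. JNK1 usually modifies threonine more slowly, but favourable flanks can cancel that difference, so give the two sites matching surroundings. Keep both downstream, because an upstream site can be too slow to complete.

Convert your signals to site occupancies, fit p(t) = 1 − exp(−kt), and take r = k_fast/k_slow. When the first site is 90% modified, the second will be at 1 − 0.1^(1/r). A twofold ratio leaves it at 68%, whereas a tenfold ratio leaves it at 21%. Sample until at least 3/k_slow to see it approach completion.

Laboratories disagree on how general this is, and most support comes from one scaffold. Run your spacer variant beside the threonine variant and see which raises r.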